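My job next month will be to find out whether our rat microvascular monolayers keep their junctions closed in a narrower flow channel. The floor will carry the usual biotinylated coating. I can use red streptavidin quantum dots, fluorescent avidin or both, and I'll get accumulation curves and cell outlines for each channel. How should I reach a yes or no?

These dots outread avidin roughly four to one on such monolayers at rest, even though avidin is smaller. I could therefore blame the new channel for an ordinary dot signal. I can't even say that signal lies beneath the cells, since surface binding or uptake could look the same.

A reasonable course is to run avidin alone in both channel widths, normalize its slopes for luminal intensity and geometry, and overlay deposits on outlines. I'll file dot values separately as apparent permeability, and call the junctions leaky only if avidin gathers faster along borders.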